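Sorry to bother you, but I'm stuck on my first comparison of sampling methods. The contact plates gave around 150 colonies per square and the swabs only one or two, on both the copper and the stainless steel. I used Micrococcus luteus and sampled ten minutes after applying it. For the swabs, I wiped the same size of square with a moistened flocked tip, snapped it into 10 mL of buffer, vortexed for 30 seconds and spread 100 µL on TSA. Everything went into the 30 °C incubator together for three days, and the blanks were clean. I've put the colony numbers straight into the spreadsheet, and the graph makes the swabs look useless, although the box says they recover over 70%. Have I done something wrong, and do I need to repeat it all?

Your experiment looks fine, and you've just missed a conversion in the spreadsheet. You plated 100 µL out of 10 mL, which is one hundredth of the sample, so the swab counts need multiplying by 100. One or two colonies means 100 to 200 CFU per square, right in line with the 150 on your contact plates, which need no such correction.

Keep the raw counts, add a column for CFU per square, and graph that, including any zeros. You can say that the methods gave broadly similar results, but one or two colonies is too few to rank them. Checking the 70% claim would also require knowing how many cells you applied.

You don't need to repeat it all. If you want a more precise comparison, do one small run with the swabs in 1 mL of buffer, and spread 200 µL on each of two well-dried plates. That should give about 30 colonies per plate, with the average multiplied by five. Alternatively, keep the 10 mL and filter all of it through a 0.45 µm membrane, then incubate that on TSA. Include a few contact plates alongside, and plate the inoculum too so you can calculate percentage recovery.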